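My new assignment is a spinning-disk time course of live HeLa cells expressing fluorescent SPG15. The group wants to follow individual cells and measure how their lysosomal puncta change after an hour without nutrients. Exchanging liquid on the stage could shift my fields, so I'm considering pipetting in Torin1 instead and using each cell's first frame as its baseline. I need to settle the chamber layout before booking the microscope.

Following the same cell won't rescue the wrong treatment. In fed HeLa cells, an hour of Torin1 takes tagged SPG15 off lysosomes, while an hour of starvation brings more on. I would be filming a departure and presenting it as the response to something that causes arrival.

So I need a real medium exchange. One chamber gets three washes and then PBS with calcium and magnesium. Another gets 250 nM Torin1 in medium. A third stays fed, which also shows me bleaching and drift. All stay at 37°C. My main comparison will be at 60 minutes, since I can't assume the directions at earlier frames.

I'll keep exposure fixed and unsaturated and count puncta with one threshold. Whole-cell intensity could fool me, because released SPG15 can make a cell look brighter. After the last frame I'll fix and stain mTOR alongside the tag, expecting it on lysosomes with Torin1 and dispersed with starvation.

I'm booking three sessions, each with fed, starved and Torin1 chambers and at least 20 cells per chamber.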